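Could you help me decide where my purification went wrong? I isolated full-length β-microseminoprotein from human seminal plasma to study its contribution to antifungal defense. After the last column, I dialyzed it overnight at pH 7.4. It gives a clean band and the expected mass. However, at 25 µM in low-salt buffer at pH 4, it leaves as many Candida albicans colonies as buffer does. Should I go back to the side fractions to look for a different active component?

Retest this preparation with equimolar EDTA before searching elsewhere. Calcium binds β-microseminoprotein and inhibits killing, and the purified protein can appear inactive even at pH 4. Leaving calcium out of your buffer does not remove what arrives on the protein, and neutral dialysis cannot be trusted to remove it either.

1. Prepare four conditions in replicate in your pH 4 buffer: buffer only, 25 µM EDTA, 25 µM protein, and 25 µM protein premixed with 25 µM EDTA. Match their volumes and final pH.
2. Include known active protein or an active fragment, with EDTA, as a positive control.
3. Add about 10,000 cells per tube, incubate for four hours at 37°C, and plate.
4. Calculate percent killing as 100 × (1 − treated colonies / control colonies). Compare protein alone with buffer, and protein plus EDTA with EDTA alone. The second pairing matters because EDTA can itself inhibit fungi.
5. If killing appears, repeat the mixture with 0.5 mM calcium chloride in one tube and 0.5 mM magnesium chloride in another. Only calcium should abolish it.
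6. If killing does not appear, try 50 µM EDTA, with a separate control containing 50 µM EDTA alone.

Killing that returns with the chelator means you have purified functional protein. Keep it, label it as requiring EDTA, and report its activity under both conditions. For any later experiment that must be free of chelator, the protein-only result determines whether the preparation is suitable.

Give up on this batch only if it repeatedly fails with EDTA while the positive control kills and the cells survive EDTA alone. Chelation cannot repair damaged protein, so that would be the time to revisit the purification.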